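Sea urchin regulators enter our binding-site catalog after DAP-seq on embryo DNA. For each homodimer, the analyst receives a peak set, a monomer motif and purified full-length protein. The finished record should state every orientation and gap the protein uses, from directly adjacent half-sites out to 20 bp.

Directly adjacent halves need special handling, because one may lose its resemblance to the monomer motif and hide even the dominant dimeric site from consensus searches. Evidence is limited and comes from plant MYBs, so test each protein.

1. Count consensus pairs against a background preserving monomer abundance. This handles wide gaps but leaves tight negatives unresolved.
2. Run high-throughput SELEX with long random inserts, because peaks undersample long motifs. Build whole-site matrices from enriched seeds and their single-mismatch neighbors, constraining neither half.
3. Scan at p = 0.00001 and divide peak hits by shuffled-peak hits to measure enrichment.
4. Replace the informative bases in each matrix's altered half and rescan. Require a steep drop, since the normal half alone can produce enrichment.
5. Check whether adding the matrix improves precision–recall area for bound versus unbound windows, because a gain over monomers supports an altered motif.
6. Run gel shifts against a single-site probe to confirm dimer binding. Catalog validated altered sites alongside enriched conventional ones.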